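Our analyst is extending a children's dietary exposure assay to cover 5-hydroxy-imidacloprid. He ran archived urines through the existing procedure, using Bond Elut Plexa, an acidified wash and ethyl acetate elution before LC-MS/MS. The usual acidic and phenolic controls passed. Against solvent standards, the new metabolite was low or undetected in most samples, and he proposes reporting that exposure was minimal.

That report could mistake extraction loss for low exposure. Under these conditions Plexa may lose most of this polar neutral, whereas Oasis HLB can recover essentially all of it. Passing controls prove little, since some phenolic acids have the reverse preference.

Supporting data are scant, so he should test both cartridges with every analyte. Alongside blanks, he should spike pooled urine in triplicate before extraction and, separately, after it. Recovery is the before/after area ratio expressed as a percentage. He can then select a sorbent, set spike levels and re-extract the children's samples.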